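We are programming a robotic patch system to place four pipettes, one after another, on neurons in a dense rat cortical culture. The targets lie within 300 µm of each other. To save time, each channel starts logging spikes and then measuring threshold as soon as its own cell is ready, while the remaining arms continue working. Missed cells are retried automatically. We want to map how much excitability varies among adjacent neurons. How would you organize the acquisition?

Give all four channels one shared timer. Every approach or seal, including an automatic retry, should reset it. Allow data collection only when it reaches 10 minutes, or 5 at the very least.

A robot's pipette pushes fluid and dents membrane just as a manually guided one does. The ensuing calcium wave can reach all your targets and temporarily make some more excitable. With independent starts, you could mistake those responses for natural variation between cells. An input resistance check will pass the affected neurons, and bath solution in the tips will not stop the wave.

Have the robot finish all placements at the lowest pressure that prevents clogging. Save the voltage of cells already patched, since long, slow depolarizations mark likely responders. Once the timer expires, acquire spontaneous firing, including on cell-attached channels, and then deliver current steps. Hold this delay constant between runs.

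Recovery has been timed only loosely, so validate it with two arms. Take a settled cell's baseline, seal beside it, and retest after 2, 5 and 10 minutes to see when responders return to their starting values.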